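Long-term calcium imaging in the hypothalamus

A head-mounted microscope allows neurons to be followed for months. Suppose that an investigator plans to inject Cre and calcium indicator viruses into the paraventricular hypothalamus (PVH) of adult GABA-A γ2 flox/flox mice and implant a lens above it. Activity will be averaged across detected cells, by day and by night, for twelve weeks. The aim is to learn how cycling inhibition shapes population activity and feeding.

An average over detected cells describes only those still alive and active. This matters because adult deletion of γ2 kills mouse PVH neurons. Early on, the cells simply appear disinhibited, but cleaved caspase-3 is abundant by week eight and tissue loss is evident by week twelve. Cells vanishing from the image can easily be blamed on focal drift while the survivors continue to give convincing traces. Restricting analysis to the first month is no guarantee, as the start of the dying has not been pinned down.

The appropriate design retains the subunit. Cross in a Cre-activated, constitutive Rosa26 γ2 copy and inject at 8–10 weeks of age. This flattens day–night differences in inhibitory currents without detectable apoptosis 14–15 weeks later. Before ascribing anything to lost cycling, verify steady, near-native protein at zeitgeber times 0, 6, 12 and 18.

In parallel animals during imaging, and again at the endpoint, stain for cleaved caspase-3 and count NeuN-positive cells against injected, lens-implanted controls. Accept a signaling interpretation only when both measures match those controls.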